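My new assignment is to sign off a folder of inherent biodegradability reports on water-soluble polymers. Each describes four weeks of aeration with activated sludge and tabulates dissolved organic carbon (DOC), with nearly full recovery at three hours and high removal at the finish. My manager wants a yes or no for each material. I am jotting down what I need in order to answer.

These numbers come from analysing the liquid after the solids have been taken out. Anything attached to the solids therefore scores as degraded. Good early recovery tells me the parent doesn't bind quickly, but I know nothing about its later fragments. I can sign for removal only, noting that biodegradation could be much less.

What I need most is oxygen uptake and DOC from one set of bottles, since sorption consumes no oxygen. I'll keep the sludge at 100–500 mg/L and 2.5–4 mg per mg test carbon, so a poor result can't be blamed on a sparse inoculum. I'll order 28 days in dark, sealed bottles at constant 22–25 °C, with CO₂ traps, sufficient air, replicates and blank, reference and toxicity controls.

My deciding figure will be 100 × (sample uptake − blank uptake)/theoretical oxygen demand, against a 60% pass level. Some lag behind DOC is normal, because cells retain carbon. A failure with a wide gap calls for residue analysis. I can't just discount the old figures, as the evidence is sparse and supplies no general factor.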